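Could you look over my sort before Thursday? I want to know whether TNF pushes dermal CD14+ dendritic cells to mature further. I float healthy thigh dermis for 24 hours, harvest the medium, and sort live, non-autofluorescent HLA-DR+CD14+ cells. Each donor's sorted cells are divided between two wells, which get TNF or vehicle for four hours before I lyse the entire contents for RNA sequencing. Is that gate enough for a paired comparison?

Yes, it is. A broad CD14 gate misleads when digested dermis is compared with emigrants, because CD1c− macrophages stay in the tissue while CD1c+ dendritic cells leave. That design needs CD14+CD1c+ cells sorted from each source. Your two wells come from one pool of emigrants, so they start with the same composition. Keep your gate, mix well before dividing, and test TNF against vehicle within donors. Reports differ on which cells emigrate, so stain a spare aliquot for CD1c before naming the subset in your paper.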